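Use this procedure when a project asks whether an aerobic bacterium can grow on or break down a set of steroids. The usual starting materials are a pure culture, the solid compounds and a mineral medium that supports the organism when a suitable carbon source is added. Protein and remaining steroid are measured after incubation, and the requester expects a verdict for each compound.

Try every strain–steroid pair without a carrier, with methyl-β-cyclodextrin and with tyloxapol before calling it negative. Any single formulation can miss activity, and neither solubility nor growth on another steroid identifies the right one.

1. Confirm tolerance on a known substrate so that the carrier does not suppress growth. Begin with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol for 0.5–1 mM steroid.

2. Run the three formulations together or in succession. Do not substitute one carrier for the other, because a pair may respond to only one.

3. Correct for background with matched controls. Net growth equals test protein minus steroid-free culture protein. Fractional removal equals 1 − (test steroid ÷ uninoculated control steroid). Analyze whole cultures, including metabolites.

4. Repeat negatives in each formulation with another growth substrate, which some strains need to remove steroid.

5. Accept any reproducible positive, but reserve "sole-carbon use" for growth with removal in the absence of extra substrate. State the conditions, because negatives apply only to those tried.

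The evidence is limited to a few actinobacteria on cholesterol or testosterone. Water-soluble cholate has no reported carrier requirement.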